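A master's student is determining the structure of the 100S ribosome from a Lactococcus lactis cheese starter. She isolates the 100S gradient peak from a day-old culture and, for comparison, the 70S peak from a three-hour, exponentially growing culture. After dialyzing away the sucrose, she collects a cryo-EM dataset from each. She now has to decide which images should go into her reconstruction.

**Which dataset could supply dimers?**

Both could, so using only the older culture may waste many good particles. Lactococcal hibernation promoting factor (HPF) is the long form and is itself dimeric. A ribosome bearing it travels at 70S, then probably recruits a vacant partner after collection. That explanation is unproven, but finding a 100S peak when she respins the dialyzed fraction would establish dimers in solution.

**Can pairs in the comparison sample define the background of accidental contacts?**

They cannot, because she would be subtracting genuine dimers. That baseline requires a mutant missing HPF or its C-terminal dimerization domain. She should recognize true pairs by their consistent 30S–30S junction.

**How should she assemble her particles?**

She should tally dimers (D) and monomers (M) manually in part of each dataset. Then 2D/(2D+M) gives the dimerized share of ribosomes on that grid. If autopicking fails against her annotations, she should pick by hand. She then classifies all dimers with source tags, combines them if the sources intermingle, and refines one softly masked subunit.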